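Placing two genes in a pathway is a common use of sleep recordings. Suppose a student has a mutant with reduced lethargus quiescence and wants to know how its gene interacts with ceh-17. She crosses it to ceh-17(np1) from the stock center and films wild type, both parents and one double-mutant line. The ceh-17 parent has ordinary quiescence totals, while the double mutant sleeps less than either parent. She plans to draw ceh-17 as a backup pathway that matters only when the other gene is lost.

A genetic interaction is judged against the effects of the single mutants, so an error in either one carries into the pathway. Here the ceh-17 baseline is misleading. The stock carries the X-linked nonsense allele fln-2(ot611), and this or another variant masks a real quiescence deficit. The double mutant may simply have lost the suppressor during the cross, making an ordinary ceh-17 effect look like enhancement. Recording more animals from these lines cannot separate the explanations.

The essential remedy is to match the backgrounds. Test every line for ot611 by sequencing or allele-specific PCR, including the control and the males. Backcross both single mutants to verified wild type, confirm the desired mutations and the absence of ot611, and rebuild the double. Record all four genotypes alongside the original stock.

Acquire an image every two seconds and subtract neighboring frames. A change smaller than 1% of body size counts as quiescence, quiescent runs beyond six seconds count as sleep bouts, and the remainder are motion bouts. Calibrate with paralyzed worms and awake larvae, remembering that confinement can promote sleep. Report quiescent frames over total frames in ten-minute windows, together with lethargus length, bout durations, transition counts and activity outside lethargus.

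Next, relate each sleep bout's duration to that of the preceding motion bout, testing whether the slope depends on genotype while allowing for repeated measurements within animals. Sleep normally lengthens after prolonged motion. Both stock and outcrossed ceh-17 mutants are impaired in this response, which already argues against a purely backup role.

Only then should the double be compared with the expectation from the singles. Under a multiplicative model, expected quiescence is the product of the two single-mutant values divided by the wild-type value.

Rescue or independent alleles strengthen the resulting pathway. Locating it in ALA requires cell-specific manipulation, because SIA also expresses ceh-17. Outcrossing removes many variants, so fln-2 belongs in the diagram only if reintroducing ot611 alone restores the masking.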